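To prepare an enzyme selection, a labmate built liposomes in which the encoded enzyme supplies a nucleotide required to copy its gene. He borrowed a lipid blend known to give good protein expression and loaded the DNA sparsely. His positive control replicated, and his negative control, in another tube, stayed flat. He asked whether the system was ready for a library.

It needs one more control. Even charged products can reach neighboring liposomes and support inactive genes, which sparse loading cannot prevent and separate tubes cannot reveal. He should start with about 30 mol% cholesterol to tighten the bilayer, prepare active and inactive liposomes separately, and incubate them alone and mixed 1:1 with DNase outside. If specific qPCR shows more inactive amplification in the mixture, cross-feeding is occurring. Cholesterol helps only partly and its best level is unknown, so he should compare both blends and keep the one that best favors active DNA at a usable yield.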